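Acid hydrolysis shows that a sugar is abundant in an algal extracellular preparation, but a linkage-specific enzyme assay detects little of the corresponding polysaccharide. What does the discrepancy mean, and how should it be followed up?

Most likely, much of that sugar is in a structure the enzyme doesn't recognise. Acid hydrolysis counts the monosaccharide from almost any source, whereas the enzyme reports only accessible stretches with the right linkage and substitution. Both results can therefore be correct, provided the assay works in your sample.

Check that first by digesting the sample, a reference polysaccharide, and the two mixed, each with a no-enzyme blank. Add about as much reference as the hydrolysis result predicts. Recovery of roughly 80 to 120% points to a structural explanation, while poor recovery indicates interference.

The main possibilities, likeliest first, are these:

- The sugar belongs to a different polymer. Glucose, for example, can come from starch, cellulose or a heteropolysaccharide as well as laminarin. Try enzymes with other specificities and follow up with methylation linkage analysis.
- The backbone is right, but sulfate, acetyl groups or branches block it. Repeat the digest after mild alkaline deacetylation, solvolytic desulfation, or treatment with a suitable sulfatase or debranching enzyme. Treat the reference alongside to reveal backbone damage.
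- The matrix inhibits the enzyme or detection reaction. Dilute the sample or exchange it into assay buffer, keeping any salt or calcium the enzyme needs. Adding product standard after digestion tests detection separately. Enzymes for diatom sulfated mannan can fail even on desalted exudate, possibly because other sulfated polymers remain, so purify that target by anion exchange before trusting a low result.
- Digestion is incomplete or the calibration is mismatched. Try heating the sample to dissolve it, then use fivefold more enzyme overnight. An endo-enzyme leaves oligosaccharides, so a reducing sugar assay calibrated with monomer underestimates the polymer. Calibrate with identically digested reference. If the product is a sulfated sugar, an assay for the free sugar will miss it unless you add a suitable exo-acting sulfatase.

If the preparation was never dialysed, also analyse it without hydrolysis to exclude free sugar.

If the gap remains, fractionate by anion exchange or size exclusion, follow the sugar through the fractions, and examine the richest by NMR, which usually needs a few milligrams. Meanwhile, report total hydrolysable sugar and enzyme-accessible polysaccharide separately, since a low enzyme result alone doesn't establish that the polymer is absent.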